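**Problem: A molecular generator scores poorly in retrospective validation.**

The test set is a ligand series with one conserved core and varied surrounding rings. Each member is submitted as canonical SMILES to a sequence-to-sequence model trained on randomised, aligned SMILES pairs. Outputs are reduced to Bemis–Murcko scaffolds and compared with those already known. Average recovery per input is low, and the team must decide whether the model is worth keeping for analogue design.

Rejecting the model now could blame it for a weakness of the input format, and the score may understate achievable recall severalfold. Canonical SMILES frequently lead with a substituent, while this training appears to teach the decoder to leave leading atoms alone and rework later ones.

Repeat the validation with the conserved core written first. Find it with a substructure query, randomise numbering through RenumberAtoms, and produce candidates using canonical=False. Read _smilesAtomOutputOrder to choose, for each ligand, one candidate that opens with the whole core, or failing that completes it soonest. Simply choosing a core root can still send the string into a side group.

Use multinomial sampling at temperature 1.2 with thousands of draws, eliminating partial strings that cannot be completed validly. Fixing the core tokens as the output prefix offers a lesser extra gain, but must leave the intended substitution sites available.

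Calculate recall as distinct known scaffolds found over scaffolds known, with the input's own removed from each, then average. Because the supporting evidence is narrow, check on a small batch that recall and core retention both improve.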